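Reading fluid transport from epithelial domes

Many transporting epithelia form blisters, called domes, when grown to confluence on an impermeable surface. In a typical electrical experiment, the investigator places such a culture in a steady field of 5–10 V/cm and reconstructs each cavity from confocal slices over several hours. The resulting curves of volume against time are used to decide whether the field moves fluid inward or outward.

Each dome is joined to a sheet that can migrate in the field. That motion can deflate it despite inward transport, possibly through rim failure. Therefore, titrate LY294002 until flat monolayers stall, near 25 µM for kidney cells, since excess reverses migration. Pretreat for an hour and maintain the dose. Measure movement around every dome, retain those below a sham-derived cutoff set blind to volume, and compare them with drug-treated shams. Expect inflation. Because the evidence involves one line and one inhibitor, confirm that shrinkage gives way to swelling as local speed falls.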